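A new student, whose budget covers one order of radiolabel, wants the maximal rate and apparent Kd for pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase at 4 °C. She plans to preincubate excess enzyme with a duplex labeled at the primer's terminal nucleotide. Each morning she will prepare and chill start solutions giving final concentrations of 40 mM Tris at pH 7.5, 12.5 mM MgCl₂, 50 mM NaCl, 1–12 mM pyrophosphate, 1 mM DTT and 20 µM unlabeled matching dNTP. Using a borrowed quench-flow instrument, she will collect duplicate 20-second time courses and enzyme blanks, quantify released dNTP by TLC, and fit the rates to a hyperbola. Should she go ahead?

The main risk lies in the start solutions. Magnesium pyrophosphate is poorly soluble, and 12.5 mM magnesium with millimolar pyrophosphate is likely to precipitate on standing, especially at the doubled concentrations needed for equal-volume mixing. A solution that looks clear in the morning could lose substrate through the day and deposit solids in the borrowed instrument.

Even without precipitation, pyrophosphate binds magnesium roughly one for one. At 1 mM it leaves about 11 mM free, whereas at 12 mM it leaves only around 1 mM or less. The polymerase needs additional metal for catalysis, so rates could level off as magnesium runs short. Either effect could produce a convincing hyperbola with a misleading maximum and Kd. Duplicates could agree, and enzyme blanks would reveal nothing.

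Other concerns are weaker. Reincorporation of released label should be small because the unlabeled dNTP greatly dilutes it. Excess enzyme keeps DNA binding and release from governing the first turnover. Residual exonuclease activity would yield dNMP, which TLC separates from dNTP. Twenty seconds may truncate the slowest curves at 4 °C, but that would be evident in the first time course and is easily remedied.

She should go ahead only after rearranging the solutions. Pyrophosphate should go in a magnesium-free start solution, with all the magnesium in the enzyme–DNA syringe, added shortly before loading and set so that its final concentration exceeds pyrophosphate by a constant 5 mM. The two then meet only during the reaction. Because the mixture may still be supersaturated, she should first mix unlabeled versions at 4 °C across the series and check light scattering over the longest reaction time, dropping any concentration that clouds. The radiolabel should be ordered once that check establishes a usable range.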